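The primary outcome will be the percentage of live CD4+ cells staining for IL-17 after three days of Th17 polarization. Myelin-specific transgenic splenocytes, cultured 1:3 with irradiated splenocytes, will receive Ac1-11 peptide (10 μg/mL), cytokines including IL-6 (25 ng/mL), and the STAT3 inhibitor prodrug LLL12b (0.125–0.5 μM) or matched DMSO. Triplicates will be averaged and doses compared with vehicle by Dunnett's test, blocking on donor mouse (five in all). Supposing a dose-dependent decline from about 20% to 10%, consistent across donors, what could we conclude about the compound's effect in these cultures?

Let's first check who is in our denominator, because the irradiated splenocytes bring their own CD4 cells. At three to one, they could initially outnumber the responders' CD4 cells about two to one. But they cannot divide, and most will die over three days, while the responders expand severalfold. We should end with roughly a tenth or less of the live gate coming from feeders. To turn 20% into 10% by dilution, they would have to make up over half of it, which would require a drastic collapse of the responders.

Does anything run out? The peptide is at roughly 8 micromolar and IL-6 at about 1 nanomolar, both generous and equal across wells. Our lowest drug dose supplies nearly 10^14 molecules per millilitre, against roughly 10^11 to 10^12 STAT3 molecules in a few million cells, so target binding will not exhaust it. Slow prodrug conversion or decay could weaken its apparent potency, but would not create a decline.

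Could the compound instead be slowing division or killing cells? Uniform killing leaves the percentage unchanged, so halving it through death alone means preferentially losing about 55% of the IL-17 producers. Selective loss or slower division could contribute, and live counts with a division dye would help separate them, but the reduction in frequency would still be real.

We can conclude that LLL12b dose-dependently reduces the proportion of live CD4 cells producing IL-17 in these cultures, by about half at the top dose. That fits inhibition of STAT3-driven Th17 development, although this readout alone does not establish STAT3 specificity or distinguish differentiation from growth and survival.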